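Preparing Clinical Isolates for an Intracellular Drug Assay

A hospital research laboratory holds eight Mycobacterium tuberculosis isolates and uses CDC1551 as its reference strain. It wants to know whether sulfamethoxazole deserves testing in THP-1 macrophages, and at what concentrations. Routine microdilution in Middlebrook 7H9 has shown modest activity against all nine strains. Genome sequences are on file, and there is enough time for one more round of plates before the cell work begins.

The remaining plates should test the effect of vitamin B12, which is absent from 7H9 but apparently available within host cells. The bacterium recycles methylfolate through two methionine synthases. MetH needs B12, while MetE is repressed by it. Where MetH is defective, as in CDC1551, the vitamin closes the only open route, trapping folate and lowering sulfonamide MICs by an order of magnitude or more. Routine broth hides this difference between strains.

First, inspect every metH sequence for truncations. Add an intact reference such as H37Rv, together with a matched complemented strain where available.

Second, prepare a base containing, per liter, 4.7 g of 7H9, 5 g of albumin, 2 g of dextrose and 0.85 g of NaCl, with 0.2% glycerol and 0.05% tyloxapol. Use CDC1551 to verify that sensitization occurs in it.

Third, and most importantly, assign every strain to three media: base alone, base with B12, and base with B12 and 1 mM L-methionine. Begin with 1 µM cyanocobalamin, protected from light, and include higher levels to find where the MIC becomes constant.

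Fourth, dispense doubling concentrations of sulfamethoxazole from about 0.03 to 64 µg/mL, leaving drug-free wells for each combination. Seed roughly 10,000 washed cells per well, incubate for seven days at 37°C, and assess viability with MTT. Reject any series whose control does not grow, since B12 alone can deprive defective cells of methionine.

Fifth, calculate R = (MIC without B12) / (MIC with B12). R should be large only in defective strains. Methionine may raise the MIC somewhat, but continued sensitization argues against starvation as the whole cause.

Finally, test both genotypes in macrophages maintained with ordinary 10% fetal bovine serum, counting colonies from treated and untreated wells at 0 and 72 hours.

Broad claims require activity against intact strains. The trap itself is inferred in this species, the evidence covers few strain backgrounds, and clinical efficacy remains unestablished.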